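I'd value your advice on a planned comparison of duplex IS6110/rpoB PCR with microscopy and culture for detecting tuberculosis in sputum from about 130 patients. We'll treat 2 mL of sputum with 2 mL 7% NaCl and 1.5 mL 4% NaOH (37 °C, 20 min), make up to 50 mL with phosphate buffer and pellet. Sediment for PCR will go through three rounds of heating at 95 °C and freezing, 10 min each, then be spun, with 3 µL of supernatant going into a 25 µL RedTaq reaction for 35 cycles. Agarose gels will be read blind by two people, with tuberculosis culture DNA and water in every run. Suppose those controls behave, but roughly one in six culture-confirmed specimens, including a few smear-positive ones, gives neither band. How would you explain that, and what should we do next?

Your controls show that the reagents and cycling work with clean DNA, but they say nothing about amplification in a patient's lysate. Heating and freezing release DNA without purifying it, so haem, mucus components and residual salt, alkali or phosphate can all enter the reaction, where the lysate makes up 12% of the volume.

Low bacterial numbers could explain some smear-negative misses, since 3 µL is a small fraction of the sediment. The smear-positive ones are harder to explain that way. A positive smear implies roughly 5,000–10,000 bacilli per mL or more. If you resuspend in about 0.5 mL, each reaction should receive material from dozens of organisms at least, usually with several IS6110 copies each. Strains lacking IS6110 should still give the rpoB band. Inhibition is therefore a real possibility, although poor lysis or a lost pellet would look the same on the gel.

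You can separate these using the stored lysates. Spike each failed one with a small amount of tuberculosis DNA, near the lowest quantity that amplifies reliably, and run the same spike in water. Also test unspiked lysate at 1:5 and 1:10. A spike that fails only in lysate, or bands that appear on dilution, demonstrates inhibition. If the spike amplifies normally, re-extract the sediment with bead beating to address poor DNA release, and confirm that the cultured isolate belongs to the tuberculosis complex.

The likeliest explanation is inhibition, particularly for the smear-positive specimens, with scanty bacilli accounting for some of the rest. Run the spiking and dilution tests first, then purify inhibited lysates on silica and repeat them. Add an internal amplification control to every reaction, treat a blank lane without that control band as invalid, and report the original sensitivity separately from that of the improved method.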